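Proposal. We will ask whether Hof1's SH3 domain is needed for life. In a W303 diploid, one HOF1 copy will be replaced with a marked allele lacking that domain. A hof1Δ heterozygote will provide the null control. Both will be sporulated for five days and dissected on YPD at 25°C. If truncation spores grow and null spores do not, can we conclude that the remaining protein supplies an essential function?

Review. The argument treats a control's death in one environment as an absolute requirement for the gene. Survival at a given temperature can depend on nutrition, so apparent rescue of life may only be rescue from a particular medium.

Your null will die because it is on YPD at this temperature. Growth of the truncation would show that it suffices there, but calling that function essential would overstate the result.

Most W303 hof1Δ spores are viable at 25°C on synthetic glucose medium, for reasons still unknown. Dissect both diploids onto fully supplemented, nonselective synthetic plates alongside the YPD set, allowing four to seven days. Report recovery relative to wild-type sisters separately for each medium, and keep the null segregants on synthetic plates at 25°C for later comparisons.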